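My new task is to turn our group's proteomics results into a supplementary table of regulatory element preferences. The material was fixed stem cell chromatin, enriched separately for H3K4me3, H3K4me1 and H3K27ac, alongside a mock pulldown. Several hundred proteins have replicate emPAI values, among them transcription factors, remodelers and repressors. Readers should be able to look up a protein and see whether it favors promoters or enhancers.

What does a larger score actually tell me? It tells me which mark better recovers the fragments under a protein, summed over everywhere it sits. That works for something confined to active promoters. Polycomb, however, covers wide stretches around repressed promoters, where neither methyl mark is abundant. Its peaks can be annotated as promoters while its scores come out almost level. PRC2 will probably edge toward H3K4me1 and look like an enhancer complex, while PRC1 could edge either way.

So my table needs a warning column filled from complex membership. After averaging replicates and dropping anything under fivefold above mock, I'll enter the H3K4me3/H3K4me1 ratio and a tentative call, promoter above one and enhancer below. Every PRC1 and PRC2 subunit gets the warning, however reproducible it looks, and their enhancer calls get a note about possible binding around repressed promoters. Other close scores become "ambiguous".

I have no established definition of close. I'll derive one from calls that conflict with public ChIP-seq, viewing full bound regions plus several kilobases, and report each class's accuracy with and without Polycomb.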